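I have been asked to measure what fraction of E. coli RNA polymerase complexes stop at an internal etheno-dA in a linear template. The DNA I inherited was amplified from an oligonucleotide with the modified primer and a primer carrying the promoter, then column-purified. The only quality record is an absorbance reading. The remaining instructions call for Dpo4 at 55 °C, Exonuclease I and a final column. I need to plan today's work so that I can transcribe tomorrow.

Tomorrow's measurement assumes that the promoters in my tube belong to full-length templates. Dimers made from these primers could carry a promoter too, bind RNA polymerase and distort my DNA concentration.

The risky moment is cooling for digestion. At 37 °C, primers can pair through matches too short to hold at 55 °C, and Dpo4 can still extend them. Exonuclease I attacks only single strands, so anything extended into a duplex escapes. I cannot rely on digestion being faster, which makes removing polymerase and dNTPs beforehand my priority.

1. I will examine the PCR product by denaturing PAGE with SYBR Gold. Neither the absorbance nor the earlier column shows that the primers are gone.
2. I will run the Dpo4 fill-in at 55 °C. If I saw primers, or could not run the gel, I will column-purify immediately afterward and bring the eluate to 1X ThermoPol buffer. Brief heating would not disable this thermostable polymerase. Only undetectable primers would let me digest in the original mixture.
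3. I will add 0.5 µl of Thermolabile Exonuclease I per 100 µl of cooled sample and incubate for 4 minutes at 37 °C.
4. The tube will wait on ice until the block reaches 80 °C, then be heated for 1 minute.
5. I will column-purify with two washes and elute in 10 mM Tris-HCl, pH 8.0.

The warning comes from one laboratory's qualitative experience, with no known safe primer concentration, so I will compare aliquots from before and after digestion on native and denaturing gels. A new band between primers and template would call for gel purification or a fresh preparation, since more exonuclease is unlikely to help.

Skipping gel extraction is possible because this PCR began with an oligonucleotide, whereas a plasmid would survive digestion. Once I see only full-length DNA, I can quantify it and set up transcription.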